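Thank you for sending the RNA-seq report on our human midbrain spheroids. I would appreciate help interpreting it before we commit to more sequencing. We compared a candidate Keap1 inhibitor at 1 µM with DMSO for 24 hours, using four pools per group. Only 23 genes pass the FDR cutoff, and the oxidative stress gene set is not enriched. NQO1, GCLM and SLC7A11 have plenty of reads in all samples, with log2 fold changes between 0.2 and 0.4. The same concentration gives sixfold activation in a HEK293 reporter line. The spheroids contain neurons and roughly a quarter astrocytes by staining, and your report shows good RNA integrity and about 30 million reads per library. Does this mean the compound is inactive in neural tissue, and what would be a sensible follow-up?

No, this shows that 1 µM for 24 hours produced little response across the whole spheroid, which falls short of showing inactivity in neural tissue. RNA quality, depth and target counts are adequate, so I would not sequence more yet. The three targets rose by about 15 to 30%, which is compatible with weak activation but does not establish it.

The likeliest explanation is insufficient exposure. Penetration and binding to medium proteins can lower the free concentration, and an engineered HEK293 reporter often responds much more strongly than endogenous genes. Next is dilution, because astrocytes usually mount a much stronger Nrf2 response than neurons. If they contribute a quarter of these transcripts, a twofold induction confined to them would give a bulk log2 change of about 0.3, just what you see. Timing comes third, since an unstable compound could produce an early peak that has faded by 24 hours. Check your medium too, because Advanced DMEM/F12 can raise basal Nrf2 activity in human astrocytes, leaving a Keap1 inhibitor little to add. Whether this happens in spheroids is uncertain, and plentiful reads in DMSO do not establish it.

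I would run qPCR on spheroids given DMSO or 1, 3 and 10 µM compound for 6 and 24 hours, with 5 µM sulforaphane as a positive control. Use three or four pools each, ideally across two differentiations, and measure NQO1, GCLM, SLC7A11 and HMOX1, plus viability. Treat astrocyte monolayers in both the spheroid medium and their maintenance medium, and fix some spheroids at 24 to 48 hours for sectioning and staining for NQO1 with an astrocyte marker. Meanwhile, check whether the 23 genes include Nrf2 targets such as OSGIN1, SRXN1 or AKR1C1.

A response only at higher doses, or at the spheroid rim, points to exposure. Staining confined to astrocytes supports dilution, while an early response alone argues for redosing. If sulforaphane works but your compound fails even in monolayers, poor activity in these cells becomes likely, and I would check endogenous NQO1 in HEK293 to exclude a reporter artifact. If neither works, look for high baseline Nrf2 activity by comparing the DMSO monolayers. If it is higher in spheroid medium, try another base, starting with Neurobasal/B-27, and recheck spheroid health and induction. Sequence again once a condition gives a reproducible induction of about twofold.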